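**Lab handbook: Scheduling an expansion series**

Someone studying mitochondria would naturally assume that precipitating a newly made protein and unfolding it in urea will speed its import. For proteins with strong targeting sequences, import can fall instead, probably because the treatment also strips off helpers picked up from the cell extract.

Ribosome work has a similar trap. EDTA splits ribosomes into subunits by removing magnesium, but it also releases some of their proteins. The marker RPS10 then floats free, and no longer shows where its subunit is. Each treatment seems to shed something that the experiment relies on.

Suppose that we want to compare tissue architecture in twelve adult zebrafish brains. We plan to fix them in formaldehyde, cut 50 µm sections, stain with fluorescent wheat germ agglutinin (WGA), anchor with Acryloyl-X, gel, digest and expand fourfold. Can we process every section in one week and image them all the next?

Here digestion and washing are the useful treatment, and WGA, like RPS10, is a marker that may leave its structure behind. In mouse brain it can be poorly retained, probably because it offers Acryloyl-X few lysines. Bright initial staining and antibody retention figures give no assurance, and a single batch could waste all twelve brains.

Labs' results are mixed, and loss in zebrafish is only a suspicion, so schedule a pilot first. We cannot omit the treatment, as one can omit urea, so we copy the pattern onto a molecule that joins the gel. These amounts are starting points.

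1. Stain spare sections overnight with biotinylated WGA at 5–20 µg/mL, and wash.
2. Add acrylamide-modified streptavidin at 10–20 µg/mL overnight, avoiding free biotin, and wash.
3. Anchor, gel, digest and wash out the protease.
4. Add 1 µM biotin-coupled fluorophore overnight, wash and expand.
5. Compare with a no-WGA control and a directly labeled section, measuring the latter's integrated signal before and after expansion.
6. Set exposures from the expanded pilot, and then schedule the series.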